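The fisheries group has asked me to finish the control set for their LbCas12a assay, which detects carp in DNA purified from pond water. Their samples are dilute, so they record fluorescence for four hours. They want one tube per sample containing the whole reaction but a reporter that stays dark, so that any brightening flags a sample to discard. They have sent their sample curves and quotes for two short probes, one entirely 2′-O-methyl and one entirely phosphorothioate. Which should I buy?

I'll buy neither. Carp DNA will activate LbCas12a, which can cut both chemistries, so their control could brighten and disqualify precisely the ponds that contain carp. I need locked nucleic acid (LNA) at every nucleotide. A cheaper LNA and DNA mixture would only slow or steer cleavage, and four hours gives it time to leak.

Reports from different labs are inconsistent, so I'll challenge the probe with strongly activated enzyme overnight. It must match its target-free baseline and remain full length on a denaturing gel while ordinary DNA gets digested.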